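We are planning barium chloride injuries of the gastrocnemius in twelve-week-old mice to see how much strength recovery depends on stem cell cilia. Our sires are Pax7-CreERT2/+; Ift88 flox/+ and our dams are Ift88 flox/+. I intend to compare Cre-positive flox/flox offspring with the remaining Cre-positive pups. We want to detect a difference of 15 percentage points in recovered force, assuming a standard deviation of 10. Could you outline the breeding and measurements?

The most important change is to restrict your controls to Cre-positive +/+ littermates. Two thirds of your proposed controls would be flox/+, and deleting one Ift88 allele can reduce both stem cell ciliation and regeneration. With a heterozygous share p carrying a fraction h of the knockout deficit, you measure only 1 − ph of the effect. If h were one half, your 15 points would become 10.

1. Assign Pax7-CreERT2/+; flox/flox mice as knockouts and Pax7-CreERT2/+; +/+ mice as controls, and give both tamoxifen. Cre-negative pups keep both copies but cannot account for Cre effects.

2. Leave Cre-positive heterozygotes out, or treat them as a separate partial-loss group. Even tripling your controls with them costs power once h exceeds about 0.3.

3. Size the groups using n ≈ 16(SD/difference)², which gives 80% power at 5% significance. Here, 16(10/15)² rounds up to eight mice each. Each required genotype is one eighth of the pups, so breed about 64.

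4. Record tetanic force before injury and on days 7 and 14, dividing by each animal's own baseline. Controls may not have fully recovered either, so confirm your assumed between-group difference in a pilot.

5. Isolate about 20 uninjured fibers from each of at least four mice per genotype. Stain for PAX7 to identify stem cells, detyrosinated tubulin for the ciliary shaft and FOP for its base. Require a shaft, because FOP remains when the cilium is gone. Score cilia as absent, under 1 µm or longer, and compare percentages per mouse.

6. If you keep heterozygotes, estimate h as (control − heterozygote)/(control − knockout). The evidence on how far they fall short is sparse, so your own estimate is useful. Keep them separate even if their difference from controls is nonsignificant, since small groups can easily miss a real deficit.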